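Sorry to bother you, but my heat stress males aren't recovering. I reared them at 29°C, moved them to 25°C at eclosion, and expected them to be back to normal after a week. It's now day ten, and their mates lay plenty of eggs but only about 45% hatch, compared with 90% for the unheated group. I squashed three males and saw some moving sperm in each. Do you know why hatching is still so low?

My best bet is incomplete recovery, leaving too few good sperm to fertilize every egg. Making sperm takes about ten days, so they're still using cells that developed in the heat, and a few moving sperm don't mean normal numbers.

1. Retest at days 14 and 21 with fresh virgins and age-matched controls, mating the males beforehand to clear old sperm. Rising hatch means slow recovery.
2. Compare seminal vesicles and the mates' seminal receptacles with controls. Sparse sperm in both suggests poor production, while full vesicles point to transfer or storage.
3. If both look full, DAPI stain 2 to 3 hour eggs to distinguish undeveloped eggs from embryos dying of paternal damage.

If hatch stays low at three weeks, the damage is probably lasting, so try 28°C or a shorter exposure.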